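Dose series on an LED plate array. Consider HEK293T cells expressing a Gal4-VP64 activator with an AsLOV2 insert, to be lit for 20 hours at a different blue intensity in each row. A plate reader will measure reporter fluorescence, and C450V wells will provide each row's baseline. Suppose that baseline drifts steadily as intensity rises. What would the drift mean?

The drift may be the control's own response. C450V in this switch can change expression about twentyfold under prolonged blue light, so normalizing to it can distort the curve. Laboratories obtain different results, so check at every intensity, adding Q513L, which can remain unresponsive, and the activator without AsLOV2. Drift in that insert-free activator indicates an AsLOV2-independent effect. If it stays flat, a drifting mutant is not locked. Take as baseline only a mutant that matches the parent's dark output both unlit and across the series.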